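The compound PR-957 blocks one subunit of the proteasome, the cell's protein shredder, and the activity lost measures that subunit's share. But one proteasome variety needs extra compound, possibly because an adjacent subunit changes the site. A dose set on the susceptible variety underestimates the share.

Bacterial geneticists can lose a result completely. Agar formulated for Bacillus's efficient way of using ammonium may yield no mutants with an alternative route, probably because that route needs far more. Each test is tailored to its least demanding subject.

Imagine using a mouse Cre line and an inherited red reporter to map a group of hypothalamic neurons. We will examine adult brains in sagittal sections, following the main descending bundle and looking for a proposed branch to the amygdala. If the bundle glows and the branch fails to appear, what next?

Again a single setting must serve unequal subjects, and "less" may register as "none". The reporter stands in for the dose or recipe, the bundle for the undemanding subject, and the branch for the demanding one. A correct hypothesis could be dropped.

In cortical layer 6b, the Ai14 reporter can display one pathway and miss another entirely, probably because scattered axons are too dim. Whether that happens here needs testing, and the glowing bundle cannot tell us. Inject a strong Cre-dependent green viral tracer on one side, include large injections, and wait three to four weeks. Confirm that it marks the intended cells, then examine consecutive sections through the amygdala itself as well as the route to it.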